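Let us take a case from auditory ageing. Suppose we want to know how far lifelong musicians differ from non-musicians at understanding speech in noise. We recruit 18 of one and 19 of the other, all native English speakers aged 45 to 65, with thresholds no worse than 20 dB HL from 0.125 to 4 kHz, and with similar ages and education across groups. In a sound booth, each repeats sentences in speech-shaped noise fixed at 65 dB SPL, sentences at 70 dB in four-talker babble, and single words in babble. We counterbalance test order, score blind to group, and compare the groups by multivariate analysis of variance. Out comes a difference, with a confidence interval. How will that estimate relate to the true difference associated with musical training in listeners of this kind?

Let's start with the ears. Passing a 20 dB screen doesn't make two groups identical, and musicians might have more noise damage above 4 kHz. Could that move our result? We are presenting speech well above threshold, and across most of the informative frequencies the masker sets what is audible. A few decibels of difference in quiet should therefore matter little. We would need substantial, lopsided high-frequency loss, which is possible but unlikely to dominate among people who passed this screen. Comparing their audiograms is an easy check.

Now let's ask what the procedure itself adds. The booth removes stray sound, and these levels are too modest to fatigue hearing appreciably. Babble and sentences draw on attention and memory, but those are part of understanding speech in noise. Native language and education are comparable, counterbalancing spreads practice effects, and blind scoring protects ambiguous responses.

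So we should expect the estimate to fall around the true difference, with no substantial built-in bias in either direction. With 18 and 19 people, the 95% interval on each test will span roughly two-thirds of a standard deviation either side. It describes an association in normal-hearing listeners of this age, without establishing that training caused it.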